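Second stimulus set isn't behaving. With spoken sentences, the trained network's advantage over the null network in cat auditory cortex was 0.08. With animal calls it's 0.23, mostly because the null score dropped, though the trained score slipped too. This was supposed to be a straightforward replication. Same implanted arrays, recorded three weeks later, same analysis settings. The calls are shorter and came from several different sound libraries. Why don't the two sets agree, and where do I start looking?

Since the null moved most, first check how it was built. Shuffling trained weights can lose stimulus information, probably by saturating units, and may hurt calls more than speech. If yours is shuffled, rerun both sets with the architecture's default initialization and measure the advantage against that. If the advantages converge, the control caused the disagreement.

Otherwise, my best bet is that the null network copes badly with differences between the sound libraries. Level, bandwidth, background noise and padding can dominate random features, so a readout fitted on some libraries transfers poorly to others, while trained features are often more tolerant. Plot held-out scores per clip, grouped by library, and fit a log spectrogram model to both sets. Fit the network's own input too, which early null layers should roughly match. If the null falls well below these baselines only for calls, be suspicious of the 0.23.

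Check sample rates and RMS levels, and look for silent, saturated or exploding null activations. Feed the networks what the cat actually heard, resampled correctly and with playback level differences preserved. Then balance libraries across folds, standardize features on the training calls and retune the ridge penalty for each model. Recovery after balancing, or within a single library, points to library differences.

Next comes duration. Short calls may give less fitting data and proportionally more onsets and padding, and random features often need more data. Cut the sentence data to match the calls in clip length and total duration, and apply the same edge exclusions. If the sentence advantage climbs toward 0.23, you have much of your explanation, and should compare the sets at matched size.

The slip in the trained score could reflect three weeks of array drift. Compare repeat reliability, keep sites that are good in both sessions and normalize by each session's noise ceiling. Extra noise alone would usually shrink both scores and their gap, so it is unlikely to explain everything. Also run about ten null seeds, in case you have one unlucky draw.

If the gap survives, training may really matter more for calls, and the direction of the effect has still replicated. To settle its size, record one session with sentences and calls interleaved, matched in level and duration.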